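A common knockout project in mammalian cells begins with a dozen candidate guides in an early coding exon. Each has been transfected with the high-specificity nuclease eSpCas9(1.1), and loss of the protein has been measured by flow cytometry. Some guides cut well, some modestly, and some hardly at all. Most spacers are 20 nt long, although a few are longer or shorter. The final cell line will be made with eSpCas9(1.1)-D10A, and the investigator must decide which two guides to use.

Pairing the best cutters can miss the best pair. A nuclease needs both its HNH and RuvC domains, whereas D10A uses only HNH, and a strong partner may also compensate for a weak one. The mechanism is unsettled, but poor cutters, including extended and truncated guides, can work well in pairs. Neither nuclease activity nor spacer length alone justifies exclusion.

List every opposite-strand pair with outward-facing PAMs spaced up to roughly 100 bp apart, giving each guide several partners where possible. Transfect each pair with eSpCas9(1.1)-D10A in three independent replicates. Include non-targeting and single-guide controls, keeping total DNA constant. Single nicks should give little knockout and cannot rank guides.

Measure transfection around day 3 and knockout around day 10, then calculate:

Score = (knockout fraction − non-targeting background) / transfected fraction.

Drop a guide only when all its pairs are clearly outperformed. Repeat the leaders, sequence across both nicks, and take the best reproducible pair. Evidence for rescue covers only a few targets, so let the pair screen establish whether it occurs at yours.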